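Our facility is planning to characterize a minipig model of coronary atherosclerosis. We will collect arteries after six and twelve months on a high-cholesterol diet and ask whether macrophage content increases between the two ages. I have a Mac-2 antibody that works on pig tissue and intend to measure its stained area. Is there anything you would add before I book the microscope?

Add a CD68 antibody validated for pig. In mouse and rabbit plaques, Mac-2 misses many cells carrying CD68 or RAM11, increasingly so as lesions advance. Pigs need their own check, since the same behavior could mask your increase.

Co-stain with a nuclear dye and matched IgG controls, then count entire plaque cross sections. Compare the ages on CD68 content and, separately, on the percentage of CD68-positive cells showing Mac-2. Because smooth muscle cells can also acquire CD68, publish both results under their marker names.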